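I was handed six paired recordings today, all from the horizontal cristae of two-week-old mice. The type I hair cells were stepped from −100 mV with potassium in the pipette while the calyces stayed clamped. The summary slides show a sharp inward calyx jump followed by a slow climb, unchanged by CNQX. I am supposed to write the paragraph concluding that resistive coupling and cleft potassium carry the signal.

Before writing, I should ask whether I could get these slides with no hair cell at all. I could, because an unsealed pipette would expel K+ onto the calyx with every depolarization. That can generate both phases, and CNQX would touch neither.

So my main job is to find the matching presynaptic sweeps, before leak subtraction. Block by block, I need membrane charging transients on the ±10 mV pulses and voltage-gated currents with tails on the big steps. At −100 mV, a holding current under about 1 nA in size is reassuring, while 10 nA suggests an open tip. Square responses with a linear current-voltage plot through zero mean exclusion.

Then I will check whether the calyx jumps equally at both edges of the step, and whether its slow time constant falls within about 10% of its own +10 mV relaxation. Either would add suspicion, although I will give the hair cell record more weight.

Partial failure could be harder to spot, so I will compare early and late blocks. Only verified sweeps go into my paragraph.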